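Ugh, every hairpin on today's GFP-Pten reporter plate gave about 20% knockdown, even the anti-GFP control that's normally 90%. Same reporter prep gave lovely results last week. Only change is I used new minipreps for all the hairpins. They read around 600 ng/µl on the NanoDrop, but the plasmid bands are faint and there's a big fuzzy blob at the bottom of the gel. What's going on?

Your minipreps are almost certainly full of RNA. That's the blob, and because the NanoDrop counts it as DNA, you transfected far too little hairpin plasmid. The usual cause is missing or tired RNase A in the resuspension buffer.

1. Confirm it by treating an aliquot with RNase A for 15 minutes at 37°C and rerunning the gel. The blob should disappear.
2. Re-prep with fresh RNase A at 100 µg/ml in the buffer, storing it at 4°C. Alternatively, treat the existing preps and column-purify them, since digested RNA still absorbs.
3. Quantify with a dsDNA dye such as Qubit, or against a mass ladder.
4. Repeat the plate with last week's anti-GFP prep alongside, if any remains. If only that works, switch to transfection-grade midipreps.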